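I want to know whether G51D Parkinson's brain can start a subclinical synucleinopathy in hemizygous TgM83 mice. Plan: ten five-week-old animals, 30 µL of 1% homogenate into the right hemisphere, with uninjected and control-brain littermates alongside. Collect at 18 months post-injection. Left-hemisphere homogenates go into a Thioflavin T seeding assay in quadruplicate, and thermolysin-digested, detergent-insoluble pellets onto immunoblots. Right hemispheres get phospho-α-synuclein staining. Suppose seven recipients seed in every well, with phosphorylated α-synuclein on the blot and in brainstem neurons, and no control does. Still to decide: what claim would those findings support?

Let's start with what else could give us these signals. We injected human aggregates into mice expressing human α-synuclein, and seeding assays are very sensitive, so could we just be recovering the inoculum? We put in only about 0.3 mg of tissue. To explain the blots, a substantial share of its aggregates would have to survive 18 months and reach the opposite hemisphere. Traces might persist and trigger some wells, but they would hardly supply both an unamplified immunoblot signal and phosphorylated deposits inside distant brainstem neurons. Together, those point to newly aggregated host protein.

Could the mice have developed this anyway? Hemizygotes can acquire pathology late in life, and ours will be about 19 months old. But age or injection injury should also affect the matched littermates, and we have seven of ten recipients positive against no controls.

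So, provided the mice remained neurologically well, we can claim that this G51D Parkinson's brain homogenate induced a subclinical synucleinopathy in most hemizygous TgM83 recipients by 18 months, with seeding-competent, protease-resistant, phosphorylated α-synuclein beyond the injection site. That supports prion-like propagation in a host overexpressing A53T α-synuclein. It leaves open whether the mice would eventually sicken and whether the behaviour is specific to G51D.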